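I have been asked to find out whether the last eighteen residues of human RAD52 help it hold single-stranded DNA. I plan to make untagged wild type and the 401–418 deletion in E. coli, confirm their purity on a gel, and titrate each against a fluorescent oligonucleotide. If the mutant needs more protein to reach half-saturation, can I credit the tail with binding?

I need to know which rings I have first. RAD52 can form open and closed rings, and SDS-PAGE won't tell them apart. Closed ones can bind roughly tenfold more weakly, and this deletion can enrich them, so my mutant could look defective with perfectly good open rings. Results differ between labs, and some preparations show only closed rings. I'll therefore run both proteins on high-resolution cation exchange and identify the peaks by electron microscopy. I'll titrate each form separately and judge the tail only from matching pools, preferably open against open.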